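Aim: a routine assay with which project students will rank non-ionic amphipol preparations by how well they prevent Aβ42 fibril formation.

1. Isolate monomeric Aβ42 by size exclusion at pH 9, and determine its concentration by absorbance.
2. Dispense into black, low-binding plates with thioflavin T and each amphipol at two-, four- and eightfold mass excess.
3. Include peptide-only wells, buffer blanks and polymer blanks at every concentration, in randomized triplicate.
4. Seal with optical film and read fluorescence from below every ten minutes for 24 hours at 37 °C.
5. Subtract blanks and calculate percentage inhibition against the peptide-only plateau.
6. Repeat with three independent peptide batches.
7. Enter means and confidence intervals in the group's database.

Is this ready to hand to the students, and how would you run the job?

What the students will measure is light from bound thioflavin T, so I want to know whether an amphipol could lower that signal without lowering the amount of fibril. Being non-ionic, these polymers should have little electrostatic attraction for the cationic dye. However, they still assemble into particles with hydrophobic interiors that could take it up, and they are designed to coat hydrophobic protein surfaces, which may include the fibril grooves where the dye binds.

Do the polymer blanks cover this? They correct for fluorescence from polymer and dye together, but contain no fibrils, so they cannot reveal dye being withheld or displaced from fibrils. Either effect would grow with polymer concentration and reproduce across peptide batches, looking just like inhibition. Since preparations may differ in hydrophobicity, the ranking itself could be wrong.

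The other materials worry me less. Isolation at pH 9 helps keep the peptide monomeric, and its concentration is measured before any polymer can contribute absorbance. The film limits evaporation and lies outside the light path when clear-bottomed plates are read from below. Amphipols could coat the plastic or the air interface and alter nucleation there, but low-binding plates reduce the first effect, and any resulting delay would still be real under these conditions.

I would hold the handover for one validation, with two parts. First, I would add each amphipol, at every working ratio, to preformed fibrils with dye and compare the fluorescence with a matched buffer addition. An immediate drop would point to interference. Second, because polymer present during growth might yield fibrils that stain poorly, I would centrifuge 24-hour samples and compare pelleted Aβ42 on a gel. If fluorescence tracks pelleted peptide, the students can run the protocol as written; otherwise, they should rank by sedimentation. I cannot say that these particular polymers will interfere, but I am confident that the present controls could miss it and let misleading values into the database.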